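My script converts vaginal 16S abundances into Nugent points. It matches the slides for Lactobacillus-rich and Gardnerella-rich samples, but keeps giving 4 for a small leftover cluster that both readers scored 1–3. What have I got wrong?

Your arithmetic is probably fine. A 4 is exactly what you get with no Lactobacillus, no Gardnerella or Bacteroides types, and no curved rods, so print the three subscores and top taxa for that cluster.

My bet is Enterococcus or Staphylococcus. Cocci earn no points, yet in nonpregnant, reproductive-age women these communities most often score 0–3. The cause is uncertain, but slides count cells, and just one to four Lactobacillus-like rods per field can score 2. Predict 0–3 for them, check against blinded slide scores, and don't label them Lactobacillus-dominated.

If it's Bifidobacterium, which can pass for Lactobacillus, look for clubbed or forked rods, then count it towards that morphotype for predicting Nugent only. Also add any renamed lactobacilli, such as Limosilactobacillus, or reads classified only to Lactobacillaceae, which a match on the genus name would miss.

If none appears, check read depth and blanks, and flag samples dominated by other unmapped taxa as unscorable.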